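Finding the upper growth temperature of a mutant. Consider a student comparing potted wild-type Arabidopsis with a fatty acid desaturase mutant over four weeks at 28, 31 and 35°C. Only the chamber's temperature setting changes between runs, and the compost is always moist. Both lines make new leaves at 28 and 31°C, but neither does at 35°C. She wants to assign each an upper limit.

No limit can be assigned until the hottest treatment is repeated at a relative humidity of at least 80%, logged beside the plants throughout. Humid air allows wild-type rosettes to grow at up to about 36°C. In drier air, growth may fail some 4°C sooner, probably because leaves lose water faster than roots deliver it from moist compost. The humidity threshold is approximate, so the student should grow both lines at 35°C in ordinary and humid air. A line that grows only in the latter had not reached its temperature limit.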